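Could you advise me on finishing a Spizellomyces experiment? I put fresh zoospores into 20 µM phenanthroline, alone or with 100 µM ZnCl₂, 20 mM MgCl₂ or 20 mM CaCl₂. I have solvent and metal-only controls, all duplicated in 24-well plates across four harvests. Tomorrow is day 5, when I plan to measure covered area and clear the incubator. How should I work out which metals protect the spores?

Covered area increases only when spores both survive and grow. A metal can preserve survival while growth stays blocked, so tomorrow a protected well could look just like a dead one. Keep your plates four more days.

Take tomorrow's pictures, then exchange the liquid in every well for 1 mL of medium free of chelator and added metal, even where nothing has grown. Check that you retained the spores, spinning down and returning any floaters. On day 9, repeat the imaging at the same settings and look for real sporangia.

For each metal and day, subtract the coverage of the identically handled chelator-only wells. Fit a beta mixed model crossing metal, chelator and day, with wells nested in harvests as random effects, and adjust for multiple comparisons.

An early lead shows growth during exposure, and a lead appearing later shows preserved recovery. The latter is not established for all chytrids. If nothing returns, reduce the dose, and if everything returns equally, increase it. Even clear zinc rescue would not prove a metalloprotease target.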